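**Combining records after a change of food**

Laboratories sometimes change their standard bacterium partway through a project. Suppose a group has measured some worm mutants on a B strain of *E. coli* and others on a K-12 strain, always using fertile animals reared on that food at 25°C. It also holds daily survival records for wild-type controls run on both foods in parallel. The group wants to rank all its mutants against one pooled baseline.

Most analysts would compare the controls by logrank and pool them if p exceeded 0.05. However, these diets chiefly alter early adult mortality, and late deaths can wash out the logrank signal. An overlooked shift of around 15% in mean lifespan would then be credited to the mutations.

Before pooling, compare the controls by generalized Wilcoxon, which gives early deaths more weight. In R's survival package, use:

`survdiff(Surv(day, dead) ~ food + strata(trial), data = controls, rho = 1)`

Specify this beforehand and present logrank beside it. If added afterward, it is post hoc and needs a new trial. The early pattern rests on limited evidence, so check it by plotting daily mortality against age on a log scale.

Next, decide how large a baseline shift the ranking could tolerate. Calculate the difference in Kaplan-Meier mean lifespan, and consider pooling only if its whole confidence interval lies within that margin. Neither a logrank p-value nor a hazard ratio provides this assurance. Otherwise, compare each mutant with controls on its own food, and rank within foods.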